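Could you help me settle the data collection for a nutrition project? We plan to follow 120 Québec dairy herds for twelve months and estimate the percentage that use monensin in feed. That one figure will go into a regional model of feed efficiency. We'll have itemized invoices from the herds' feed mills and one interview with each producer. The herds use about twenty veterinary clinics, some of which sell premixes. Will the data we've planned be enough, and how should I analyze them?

Yes, they will be enough, because you want a population share for monensin, an ionophore.

Clinic records become necessary when the aim is to identify herds obtaining medically important drugs in feed. Those drugs are rarely used, and premixes bought from a veterinarian bypass the mill, so invoices and interviews can agree while missing a large part of that small group. For monensin, prescriptions give almost the same share as invoices or interviews. Approaching twenty clinics would add little to your estimate.

Here is the plan:

1. Gather all twelve months of invoices for each herd.
2. Identify the products containing monensin, including minerals, supplements and calf feeds. Ask the mill about unclear product names.
3. Count a herd once if it has a monensin feed purchase or reports feeding it. Leave out boluses, since your question concerns feed.
4. Divide by the number of herds with data and calculate a confidence interval suited to your sampling design.

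Go ahead with the invoices and interviews, and use that percentage in your model without adjustment.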